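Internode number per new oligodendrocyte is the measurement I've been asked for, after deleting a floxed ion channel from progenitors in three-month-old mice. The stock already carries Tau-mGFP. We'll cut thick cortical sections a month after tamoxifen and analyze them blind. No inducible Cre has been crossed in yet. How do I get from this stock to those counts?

I'm about to create a new combination of two tools, and I need it to label sparsely enough to assign each process to its owner. Each tool's separate record can't promise that, because a driver's apparent selectivity depends partly on the reporter reading it out.

Going by efficiency, I'd take Kang's BAC Pdgfrα-CreER, which is progenitor-specific with Rosa26-YFP. However, the little evidence available shows it turning cortex and much of the CNS green with Tau-mGFP, at a week or a month, even on one dose. Tau-expressing neurons could explain it, though that is untested. I'd be unable to tell which internodes belonged to which cell.

The cross to make is therefore with Rivers's less efficient Pdgfrα-CreERT2. I'll verify the stock's origin and inspect a pilot before expanding. Some green cells will still be progenitors, so I'll co-stain for PDGFRα and make sure the labeled fraction matches between genotypes before counting internodes. GFP won't prove deletion, which I'll measure separately. To confirm whether oligodendrocyte production changes, I'll use the Kang driver with Tau-mGFP bred out, giving EdU (0.2 mg/mL in water, about 24 days from day 7) and counting EdU/CC1 double-positive cells.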